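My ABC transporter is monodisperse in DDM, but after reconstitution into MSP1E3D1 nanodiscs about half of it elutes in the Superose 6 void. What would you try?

I'd first try more scaffold per transporter and less lipid per scaffold. The usual causes are surplus lipid forming proteoliposomes, or too few discs, leaving transporters to aggregate as the DDM goes. Empty MSP1E3D1 discs take about 120 to 130 POPC per MSP, but your transporter displaces some of that. Using about 50 µg per reaction, try 60, 80 and 100 lipids per MSP at 10 MSP per complete transporter, alongside your current recipe and an empty control. Go lower still with E. coli lipids, since cardiolipin has four chains.

Run the existing void fraction on a gel too. Transporter with little MSP in an opalescent fraction suggests liposomes, especially if the empty control also gives a void peak. A clean control points towards protein aggregation, while plenty of both proteins suggests clumped discs. Judge the loss from the gel, because scattering inflates A280 and you may be losing much less than half.

If the ratios don't help, look at detergent removal. Make sure the lipid stock is clear (cholate at twice the lipid concentration), and incubate the complete mix for an hour before removal. Then add damp Bio-Beads in two or three portions, to 0.5 to 0.8 g/ml in total, with the last left overnight. Use 4 °C for POPC and mix gently. Avoid heavily concentrated DDM samples, which can carry far more detergent than you've allowed for.

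Should the transporter still aggregate, try 20 to 30% POPG or a lipid extract resembling its native membrane, and add a known ligand or Mg-ADP. Keep glycerol below about 3% during assembly. Inject a sample before concentrating as well, in case that step is responsible.

My fallback would be MSP2N2 if the transmembrane region is wide, or saposin A, which adapts to the protein's size. Meanwhile, if your included peak has good ATPase activity and stays put on reinjection, it's perfectly usable.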